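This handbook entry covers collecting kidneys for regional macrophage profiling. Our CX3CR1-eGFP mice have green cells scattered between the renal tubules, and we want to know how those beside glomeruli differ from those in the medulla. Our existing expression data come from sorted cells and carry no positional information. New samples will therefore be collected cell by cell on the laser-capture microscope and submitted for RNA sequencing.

Preserve the kidneys with sucrose and leave out fixative.

1. Perfuse with PBS and then 20% sucrose in PBS, using 20 ml of each. Avoiding aldehydes protects RNA yield and quality.
2. Immerse overnight at 4 °C in 30% sucrose in PBS before freezing. Directly frozen tissue generally fluoresces poorly, whereas sucrose can keep bright cells distinguishable through ethanol and xylene.
3. Process one kidney first, inspecting fully dried sections and measuring RNA integrity. Integrity numbers above 8 are attainable in brain, but kidney is unvalidated.
4. Turn to fixation or rapid immunolabelling only if that check fails, because both put RNA at risk.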